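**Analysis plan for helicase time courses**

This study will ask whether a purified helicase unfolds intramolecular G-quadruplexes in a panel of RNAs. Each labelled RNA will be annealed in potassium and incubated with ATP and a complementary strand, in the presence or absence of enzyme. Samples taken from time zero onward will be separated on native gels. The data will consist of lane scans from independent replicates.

Duplex yield will not be the endpoint, because coexisting intermolecular quadruplexes could supply all of it. Bands will be identified using folded RNA, duplex and lithium-annealed references. Every RNA species will be plotted over time as a fraction of total lane signal. The primary outcome will be U(t) = 1 − m(t)/m(0), where m is the intramolecular fraction. We will attribute unfolding to the helicase only if m declines across replicates, and by more than without enzyme. An unchanged m will be reported as no detectable intramolecular unfolding, regardless of product formed.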